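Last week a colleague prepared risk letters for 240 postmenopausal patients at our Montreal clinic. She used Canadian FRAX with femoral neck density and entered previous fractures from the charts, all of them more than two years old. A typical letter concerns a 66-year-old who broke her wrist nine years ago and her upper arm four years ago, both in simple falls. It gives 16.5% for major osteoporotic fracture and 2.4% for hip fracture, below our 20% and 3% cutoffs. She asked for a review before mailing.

Most people would start just as she did, trusting the previous fracture answer to account for the past. However, that answer is identical for one break or several, at the wrist or the spine, and the resulting estimates are too low after multiple or clinical vertebral fractures.

This patient has two qualifying fractures. Her major fracture estimate should be 16.5% × 1.3, or about 21%, and her hip estimate 2.4% × 1.7, or about 4.1%. Both exceed our cutoffs, so her letter needs rewriting.

The other charts should be sorted by their distinct, clinically diagnosed low-trauma fractures, setting aside skull, neck, hand, ankle and foot injuries. Everyone with at least two gets those same factors, applied once. Women whose only fracture was a clinical vertebral one get 1.3 on major risk alone. The remainder, including those with an isolated hip fracture, stay as calculated. Categories should then be reassigned.

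The original scores belong on file too, since the factors await external validation and may overstate the excess after exactly two fractures.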